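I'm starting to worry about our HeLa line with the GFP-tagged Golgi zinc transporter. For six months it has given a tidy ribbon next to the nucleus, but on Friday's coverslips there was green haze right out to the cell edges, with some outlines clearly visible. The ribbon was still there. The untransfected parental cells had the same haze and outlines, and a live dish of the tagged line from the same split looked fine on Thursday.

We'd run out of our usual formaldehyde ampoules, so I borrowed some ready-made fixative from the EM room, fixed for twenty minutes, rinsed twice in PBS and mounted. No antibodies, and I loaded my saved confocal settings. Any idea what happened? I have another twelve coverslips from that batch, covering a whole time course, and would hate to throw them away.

The EM fixative almost certainly contained glutaraldehyde, which reacts with cellular amines to give broad autofluorescence, strong in the GFP channel. That explains the haze in the parental cells and the normal live dish, so your line is fine. Check the bottle's label to confirm.

The coverslips are probably recoverable. Try this on a spare or the least valuable one, ideally alongside a parental control:

- Make 1 mg/ml sodium borohydride in cold PBS immediately before use. It releases hydrogen, so leave the tube uncapped in the hood.
- Treat three times for five to ten minutes with fresh solution, making sure the bubbles don't float the coverslip.
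- Wash three times in PBS, mount and image with your saved settings. Glycine or ammonium chloride won't do much for fluorescence that has already formed.

If it works, treat all the time points together. Any already mounted can usually be soaked off in PBS.

If haze persists or the GFP dims, permeabilise and stain with anti-GFP and a far-red secondary, where the background is much lower. Spectral unmixing against the parental cells is another option. Localisation should be reliable, but don't compare intensities with your earlier experiments.

Until the ampoules arrive, ask the EM room for plain 16% formaldehyde and dilute it to 4% in PBS.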